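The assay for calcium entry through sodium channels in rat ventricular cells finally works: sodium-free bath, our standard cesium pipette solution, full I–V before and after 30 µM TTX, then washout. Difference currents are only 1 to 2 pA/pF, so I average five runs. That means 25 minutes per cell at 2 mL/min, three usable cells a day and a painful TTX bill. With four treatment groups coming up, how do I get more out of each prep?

Drop the full I–V from most cells and apply TTX locally. Your group comparison needs one well-measured current per cell, which should take under ten minutes.

- Step from −100 mV to your established peak voltage for 30 to 50 ms at 1 Hz, and average 20 to 30 sweeps before and during TTX. That gives better averaging in less time, provided the current is stable at that rate.
- Put a perfusion tip close to the cell, running at 0.1 to 0.2 mL/min. Two minutes of drug then uses under 4 µg of TTX, versus about 19 µg every minute now. Run control solution through the same tip to expose flow artifacts.
- Replace pipette cesium with impermeant NMDG for all four groups (150 mM NMDG, 4 mM MgATP, 5 mM EGTA, pH 7.3 with HCl). Cesium leaving through sodium channels survives TTX subtraction, so it can shrink your signal and confound treatment effects. The gain in rat cells is uncertain, so try both internals first and recheck the peak voltage.
- Keep full I–Vs and washout for about one cell per heart, so you can spot a treatment that shifts the peak.
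- Use a fresh coverslip for each cell, with the next batch settling while you record.

If local perfusion isn't available, use a 200 µL chamber with short tubing at about 0.5 mL/min. Keep TTX at 30 µM, since cardiac channels are fairly resistant and partial block shrinks your signal.

Validate the short protocol against the long one in a few cells before starting. Then aim for five or six cells per rat and interleave the groups across days, because animal numbers will limit your statistical power more than extra cells will.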